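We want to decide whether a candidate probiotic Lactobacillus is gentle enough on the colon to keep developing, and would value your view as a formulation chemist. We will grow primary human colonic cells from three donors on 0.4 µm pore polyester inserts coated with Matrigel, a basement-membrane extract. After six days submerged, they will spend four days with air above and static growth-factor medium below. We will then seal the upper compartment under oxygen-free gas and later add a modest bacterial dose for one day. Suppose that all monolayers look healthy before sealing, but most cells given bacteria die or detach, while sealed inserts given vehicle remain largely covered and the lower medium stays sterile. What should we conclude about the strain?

The vehicle inserts stayed largely covered, so sealing alone does not explain the loss, and something about adding bacteria matters. Contamination from below is unlikely with sterile lower medium. That sterility says little about gentleness, however, because 0.4 µm pores hold back most bacteria even when the cells above are dead.

Could a harmless Lactobacillus do the same thing? These organisms grow well without oxygen, and with hourly doubling a modest dose increases a thousandfold in ten hours. Each glucose fermented yields up to two lactic acid molecules, so even 10 mM glucose could give 20 mM acid, enough to overwhelm a lightly buffered liquid. As pH falls, more lactic acid becomes uncharged, enters cells and acidifies them. A living colon absorbs acid, secretes bicarbonate and moves its contents along, whereas this small sealed compartment lets products accumulate. The vehicle control never faces that load.

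The cells may also have little reserve. For four days they received oxygen directly from the air, but after sealing it must diffuse through static medium, a membrane with little open area, and Matrigel. Oxygen is poorly soluble, so that route could leave them relying on glycolysis, making their own lactate and competing with the bacteria for glucose. They could stay attached with vehicle yet fail under a small extra burden. Nor does a healthy appearance establish that they have the thick mucus that normally keeps bacteria away. True strain toxicity remains possible, but it would produce the same bare inserts.

I would conclude that the strain's gentleness is still undetermined, and would not drop it on this result. I think acid accumulation on oxygen-limited cells is the likelier explanation, though I cannot be sure. Repeat the exposure with buffered, regularly refreshed upper medium whose pH is confirmed to stay near neutral, and include a well-tolerated Lactobacillus at matched bacterial numbers. Damage that persists with the candidate while the comparator spares the cells would then count against the strain.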